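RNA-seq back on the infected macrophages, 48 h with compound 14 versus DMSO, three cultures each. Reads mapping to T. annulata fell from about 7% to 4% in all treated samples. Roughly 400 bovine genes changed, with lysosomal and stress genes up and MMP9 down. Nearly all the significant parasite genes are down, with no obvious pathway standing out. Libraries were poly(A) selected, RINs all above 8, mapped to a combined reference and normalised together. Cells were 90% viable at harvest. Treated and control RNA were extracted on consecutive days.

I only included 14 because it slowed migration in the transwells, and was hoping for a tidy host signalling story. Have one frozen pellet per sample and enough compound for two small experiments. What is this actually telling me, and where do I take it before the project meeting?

My best bet is that 14 reduces parasite load or transcription, with MMP9 and migration falling as a consequence. The 90% viability doesn't rule that out, since host cells can keep growing with a depleted schizont. Joint normalisation makes nearly every parasite gene look down when the parasite's read share drops. Extraction day is also confounded with treatment, so this remains provisional.

Before the meeting, normalise each species separately. Then split the pellets for DNA and RNA, extract together, and run qPCR for a single-copy parasite gene against a bovine one, plus RT-qPCR for MMP9 and parasite housekeeping transcripts. Fewer genomes means lower load, while fewer transcripts alone suggests suppressed transcription. If neither falls, suspect batch.

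Spend the compound on a 6, 24 and 48 h course alongside buparvaquone, scoring schizont nuclei per cell and migration, then a repeat. Migration slowing before the parasite changes would support your host story, though parasite loss could itself come from a host target.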